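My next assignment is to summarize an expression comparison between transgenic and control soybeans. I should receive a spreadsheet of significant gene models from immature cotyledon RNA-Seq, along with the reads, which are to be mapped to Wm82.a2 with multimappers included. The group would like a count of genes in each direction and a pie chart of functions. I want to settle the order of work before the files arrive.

First I'll pull the sequence of each listed model and run it against nuclear and organellar rRNA references, checking close calls by eye. Simply counting spreadsheet rows won't do. This annotation treats some stretches of ribosomal DNA as genes, and they clear the usual cutoffs almost all on one side. A quarter to a third of my "lower in transgenic" rows could be rDNA, which would throw off every slice of the pie.

I mustn't shortcut this by filtering descriptions for the word "ribosomal." That would catch ribosomal protein genes, which make proper mRNAs, can trend oppositely, and deserve their own slice.

Any matches also mean computing rRNA reads over total reads per library, one count per read, and plotting that by group and extraction batch. Batch trends within a group would implicate handling, while a group trend would need a separate assay before I named its cause.

For the summary, I'll show both directional counts with and without the rDNA models, list those models separately, and draw the pie from the rest.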